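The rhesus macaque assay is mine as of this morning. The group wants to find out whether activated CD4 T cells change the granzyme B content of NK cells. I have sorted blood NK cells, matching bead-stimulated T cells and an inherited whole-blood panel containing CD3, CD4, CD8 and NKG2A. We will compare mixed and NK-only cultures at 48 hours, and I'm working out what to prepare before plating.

Above all, I must dye the NK cells while they are still separate and let that dye define them afterwards. The blood panel begins by removing CD3-positive cells, but human NK cells can take CD3 from activated T cells and become faintly CD4-positive. If macaque cells do likewise, I'd probably be throwing out those with the most T cell contact.

I'll check the sort's purity, because any T cells in it would be dyed too. Then I'll use CFSE at 5 µM for 10–15 minutes at room temperature, quench, wash and share the batch across conditions. Granzyme B can't go on FITC. I also need undyed NK cells to reveal dye effects and undyed T cells to place the boundary.

After pipetting with EDTA, I'll take live CFSE-positive singlets, confirm NKG2A and leave CD3-positive or CD4-dim cells in. Broad pulses as bright as T cells would suggest conjugates.

I don't know whether this transfer occurs in macaques, so I'll record what the old gate excludes for each animal. A modest granzyme B drop can be real and needn't mean I gated badly.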